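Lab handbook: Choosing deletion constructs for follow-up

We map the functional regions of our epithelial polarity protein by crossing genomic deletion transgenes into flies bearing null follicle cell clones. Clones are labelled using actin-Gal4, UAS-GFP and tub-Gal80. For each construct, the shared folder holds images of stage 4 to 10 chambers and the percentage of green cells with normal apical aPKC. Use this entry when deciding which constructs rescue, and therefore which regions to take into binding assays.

From stage 6 onward, follicle cells in this system can turn green while still carrying Gal80, probably because actin-Gal4 outgrows its repression. Such cells have a working copy of the gene and will be scored as rescued. An inactive construct imaged mostly in older chambers could therefore make an essential region look dispensable.

1. Stage every chamber and rebuild the ranking from those younger than stage 6. This matters most, because pooled percentages depend on each sample's mix of stages. Compare each construct with stage-matched clones lacking a transgene.

2. Process matched flies without FLP at the same temperature, with the same staining and imaging. The stage boundary comes from one laboratory's unquantified observation, so check it in our stocks. Simply omitting heat shock still allows spontaneous clones.

3. Assess the older scores. At each stage, take the green fractions L without FLP and G in the experiment. The mutant fraction is about m = (G − L)/(1 − L), and the non-mutant share of green cells is f = 1 − m/G. Apparent rescue near f may be no rescue at all. This rough estimate assumes that all mutants are green and leakage is equal between groups.

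4. Test late rescue with clones marked by loss of ubiquitin-driven nuclear RFP, which does not depend on Gal4. Separate ovarioles gently with needles, and pipette only after fixation, using 1000 µl tips. Damage can remove both nuclear marker and aPKC from healthy-looking cells, imitating failed rescue.

5. Inspect those patches. Look for twin spots away from the naturally bright polar and stalk cells, distrust residual marker or dim adjacent nurse cells, and exclude condensed DNA with diffuse nuclear signals. These checks may miss damage, so also examine identically handled ovaries that cannot form clones.

6. Choose regions for binding assays using only early or independently marked clones, since the other genotypes remain uncertain.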